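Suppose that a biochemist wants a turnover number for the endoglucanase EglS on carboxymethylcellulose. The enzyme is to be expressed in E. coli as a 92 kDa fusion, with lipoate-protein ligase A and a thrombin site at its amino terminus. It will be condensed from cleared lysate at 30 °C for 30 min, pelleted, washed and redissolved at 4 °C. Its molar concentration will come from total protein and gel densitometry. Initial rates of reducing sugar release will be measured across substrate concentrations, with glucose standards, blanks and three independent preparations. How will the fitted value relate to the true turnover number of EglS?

The fitted turnover number is the maximal rate divided by the enzyme concentration, so it holds if the molecules counted are active and can reach the substrate.

The first concern is that the ligase remains attached, and an assay at 30 °C or above could condense the fusion again. Enzyme buried in condensates would have poor access to a long polymer such as carboxymethylcellulose, giving a low value. Condensation depends on concentration, however. Purification from an overexpressing lysate probably involves micromolar fusion, whereas the assay needs roughly tens of nanomolar, at which most should remain dispersed. A much hotter assay could instead unfold and aggregate the ligase, so a moderate temperature is preferable. Rates proportional to enzyme concentration would support the absence of a significant problem.

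The second concern is the count of active sites. Purification selects for the behaviour of the ligase, and densitometry counts inactive EglS along with active enzyme. Half would have to be inactive to cause a twofold error. That is possible but not especially likely, because grossly misfolded protein tends to be lost during clearing or to resist cold redissolution, and the catalytic domain folds independently with an exposed cleft. Any clipped but active forms would bias the value upward and should be visible on the gel.

The third concern is calibration. Oligosaccharide ends need not give the same colour as glucose, particularly with dinitrosalicylic acid, which tends to overestimate them. This limits absolute accuracy, but it applies equally to untagged EglS measured in the same way.

The fitted value should therefore approximate the turnover number of EglS on that substrate under those conditions, roughly within a factor of two, provided that the rates approach saturation and molarity is calculated using 92 kDa. It should be reported as an apparent value for the fusion. Assaying a thrombin-cleaved aliquot would directly test the remaining assumption that the tag is neutral.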